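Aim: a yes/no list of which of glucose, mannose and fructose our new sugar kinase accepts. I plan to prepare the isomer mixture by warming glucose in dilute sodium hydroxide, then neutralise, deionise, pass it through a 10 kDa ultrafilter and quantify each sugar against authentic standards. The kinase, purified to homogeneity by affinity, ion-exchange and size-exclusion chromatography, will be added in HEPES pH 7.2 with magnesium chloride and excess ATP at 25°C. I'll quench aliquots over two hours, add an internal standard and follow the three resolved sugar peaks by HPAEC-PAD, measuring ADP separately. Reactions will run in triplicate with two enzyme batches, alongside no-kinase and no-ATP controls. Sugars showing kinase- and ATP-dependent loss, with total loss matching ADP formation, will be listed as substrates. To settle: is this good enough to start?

Your three sugars will share one active site, so their relative rates matter as much as whether each can react. In a mixture, each sugar's fractional rate of loss is proportional to its kcat/Km. As a rough illustration, if the kinase prefers glucose a hundredfold over fructose, only about 2% of the fructose will have gone when 90% of the glucose has been used. That is within ordinary chromatographic scatter, although fructose alone at a saturating concentration might be phosphorylated briskly. Preferences of this size occur among hexokinases.

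Excess ATP and the time course help, because competition eases once the favoured sugar is exhausted. However, nothing yet establishes that this will happen early in the two hours, and the remaining sugars would then face accumulated ADP and sugar phosphate, either of which may inhibit. Mild alkaline isomerisation also leaves glucose dominant, with fructose at roughly a quarter and mannose at a few percent. Mannose could therefore be well below its Km, and its contribution to ADP would be too small for the overall balance to expose a missed reaction.

False positives worry me less. A contaminating isomerase could drain a non-substrate into a substrate, but the mixture is made chemically and the kinase is purified through three steps. Spontaneous isomerisation is negligible over two hours at pH 7.2 and 25°C. The alkaline eluent could isomerise sugars slightly, but would affect standards and controls too. Deionisation removes acidic degradation products, and minor neutral products such as psicose are unlikely to explain substantial loss of a resolved peak.

I would start, with one addition: before listing any sugar as a non-substrate, test it alone using your authentic standard, at roughly 10 mM with ATP and magnesium in excess, and measure ADP against a no-sugar blank. I am fairly confident that positives from the mixture will be reliable, but its negatives carry a real risk of reflecting competition rather than an inability to accept that sugar.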